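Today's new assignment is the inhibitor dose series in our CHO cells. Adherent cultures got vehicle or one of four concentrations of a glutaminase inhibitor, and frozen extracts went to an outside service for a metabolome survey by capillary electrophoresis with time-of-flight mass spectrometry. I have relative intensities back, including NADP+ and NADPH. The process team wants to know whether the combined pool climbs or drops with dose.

My instinct is to fit a slope, but what else changes with dose? Glutathione might, and with it the chemistry of the extract. If cofactor losses follow that chemistry, I could get a smooth trend running the wrong way. Electrophoresis can't restore anything lost before injection, and neither can calibrating the leftovers. I have no good evidence on how common this is, so I need to test our own samples.

I'll ask whether the service validated both cofactors in comparable extracts, and see whether NADP precursors and pentose phosphate intermediates fit the trend. Without that validation, I'm repeating the series even if they fit.

I'll plate five wells per dose, plus protein and spike wells. As soon as the medium is off, I'll add chilled 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid. After three minutes on ice, each 100 µL gets 9 µL of 15% ammonium bicarbonate. Then I'll spin cold and run targeted LC-MS that afternoon, calibrating each form freshly.

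Separate NADP+ and NADPH spikes in the solvent will give me recovery at each dose: (spiked − unspiked) / added. Only if recovery varies far less than the effect will I trust a slope fitted to total moles per protein.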